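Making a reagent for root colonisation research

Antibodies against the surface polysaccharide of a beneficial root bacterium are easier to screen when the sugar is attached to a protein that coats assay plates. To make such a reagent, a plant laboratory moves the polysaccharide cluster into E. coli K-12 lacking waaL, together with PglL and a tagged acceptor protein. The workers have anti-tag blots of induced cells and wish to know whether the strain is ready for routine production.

Readiness depends on how much acceptor carries sugar. On an exposure with no saturated bands, subtract background and divide the signal of the entire ladder by that of the ladder plus the bare acceptor. A true ladder reacts with antiserum to the polysaccharide and vanishes when PglL is omitted.

Some systems convert most of their acceptor in a waaL mutant and need no further engineering. A low value, however, should bring the chromosome under suspicion. K-12 looks like an empty background because a broken wbbL stops its own O-antigen synthesis, yet the neighbouring genes survive and can interfere with an imported pathway. How they do so is unknown.

When conversion is poor, confirm polysaccharide synthesis by immunostaining a ligase-positive strain. Then remove the five genes from wbbH to wbbL, preserving wecA and precursor supply. Grow parent and mutant with the same plasmids and induction, and compare both conversion and purified conjugate sugar per litre. Gains can reach an order of magnitude, but they cannot be assumed for a new glycan, and a pathway that borrows a deleted enzyme may do worse.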